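When things that respond differently are added together, a marked change in one can vanish from the sum. I like to show students the example of chromatin RNA. Quicker splicing should produce a sloping treated-to-control profile along an intron, yet the profile can come out level, probably because leftover excised introns contribute the reverse slope. Interpreting it requires accounting for each population.

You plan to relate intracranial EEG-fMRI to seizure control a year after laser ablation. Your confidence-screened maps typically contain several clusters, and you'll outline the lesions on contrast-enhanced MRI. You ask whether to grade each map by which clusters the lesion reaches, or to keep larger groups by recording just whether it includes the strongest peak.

Your larger "peak untreated" group would contain two populations, as that RNA does: patients with no activation ablated and patients with some. If their outcomes diverge, the combined figure will understate the danger of missing everything. Fortunately, you can separate yours directly, without fitting a model.

Choose the graded scheme. After open resection, a spared peak can predict failure well when no significant cluster is removed, while patients losing a weaker cluster often prosper, possibly because electrode artefact scrambles the ranking. Centres don't all agree, and for ablation this remains a suspicion. Compare "peak ablated" with "no cluster ablated", and label partial matches indeterminate. Then check their outcomes separately, and see whether folding them back in lowers the proportion of predicted failures that actually fail.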